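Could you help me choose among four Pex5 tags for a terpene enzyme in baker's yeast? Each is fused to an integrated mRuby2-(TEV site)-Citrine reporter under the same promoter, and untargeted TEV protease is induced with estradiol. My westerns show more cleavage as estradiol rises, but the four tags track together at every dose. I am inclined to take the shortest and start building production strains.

Those westerns leave the ranking open. Peroxisomes accept folded proteins with partners attached, so TEV probably enters on the reporter and cleaves it inside. Tags differing about tenfold in import before cleavage can then give the same bands. Follow the severed mRuby2, which reaches peroxisomes only if import came first.

1. Image the strains by confocal microscopy across about a hundredfold range of protease expression, plus a control lacking protease. Citrine should always be punctate, as should mRuby2 in the control.
2. Pick one dose for all four tags at which red signal is measurable in both puncta and cytosol.
3. Mask peroxisomes using Citrine. After subtracting background, divide mean red brightness in the mask by that in the cytosol to get B.
4. Estimate the fraction imported before cutting as f = Bv/(Bv + 1 − v), taking v, the peroxisomal fraction of cell volume, as 0.0085. Grow the strains identically, because v varies with conditions.

Take forward the tag with the highest f, treating the values as approximate. Confirm it on your terpene enzyme, since the residues preceding the signal affect import.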